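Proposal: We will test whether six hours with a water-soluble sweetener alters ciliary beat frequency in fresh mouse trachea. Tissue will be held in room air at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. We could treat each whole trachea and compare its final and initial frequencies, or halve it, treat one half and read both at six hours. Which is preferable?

Review: The absence of a CO₂ supply may worry readers, but this bath has no bicarbonate buffer that would require one.

My concern is the interval between the readings being compared. A specimen is a fair control for its later self only if it would otherwise have stayed the same, and surviving outside the body does not guarantee that. Under the first design, untreated change would be assigned to the sweetener, making an inactive compound appear stimulatory.

The direction is known from experience, although the cause is not. This solution sustains mouse tracheal beating for twelve hours without added calcium, magnesium or buffer, but frequency increases by roughly a third, reaching about 30 Hz by your endpoint. Omitting glucose produces a decline instead.

Take the second design. Keep glucose at 10 mM for both halves, assign treatment randomly, check that their pH agrees, and report the difference between halves at six hours.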